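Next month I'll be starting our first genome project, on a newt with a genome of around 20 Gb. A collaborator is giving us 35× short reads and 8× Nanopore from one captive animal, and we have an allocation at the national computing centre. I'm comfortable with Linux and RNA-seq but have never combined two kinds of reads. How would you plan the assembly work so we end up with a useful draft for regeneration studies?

I'd build a hybrid assembly with MaSuRCA and aim for complete genes, since 8× Nanopore is too thin to assemble well alone. Expect a fragmented draft and several months of work. If you can afford more sequencing, reaching 25 to 30× long reads from the same animal is the best investment and would let you switch to a long-read assembler. Check NCBI first too, because Pleurodeles waltl already has a chromosome-scale genome, and a close relative could guide your scaffolding.

Start by confirming that you have about 700 Gb of short reads and 160 Gb of Nanopore. Check quality with FastQC and NanoPlot, then estimate genome size and heterozygosity with KMC and GenomeScope2, using k of 31 and a high count ceiling so repeats are included. Keep nearly all the long reads, as you have none to spare.

Ask the centre for 64 or more cores, 2 TB of RAM, tens of terabytes of scratch and extended job limits. Rehearse on a small public dataset, including restarting an interrupted job. Give MaSuRCA untrimmed short reads and all the Nanopore reads in one file, and it will handle combining them. If that exceeds your allocation, assemble the short reads with ABySS in Bloom filter mode and scaffold with LongStitch, which is cheaper but leaves more gaps.

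Another economical route is DBG2OLC, which uses unscaffolded short-read contigs as anchors to overlap long reads. For this, plot contig depth against length and keep those over about 300 bp in the single-copy band, since collapsed repeats link unrelated reads and tiny or shallow contigs anchor poorly. Losing most contigs is normal, and the long reads can restore their sequence. The gain is uncertain in a newt, so compare with an unfiltered run, and try retaining half-depth contigs if your animal is heterozygous.

Polish with POLCA, screen for contamination, and use purge_dups only if duplicated BUSCOs and half-depth contigs suggest retained haplotypes. Assess accuracy with Merqury and completeness by aligning transcripts, since huge newt introns depress BUSCO scores. Inspect a few dozen regeneration genes by eye.

Collect RNA now from intact limb, several blastema stages and major organs, ideally with one long-read run. That transcriptome supports expression studies while the assembly runs. For annotation, mask with RepeatModeler and RepeatMasker, then combine transcript and protein alignments, raising intron limits to at least 1 Mb. Freeze spare tissue from the sequenced animal for Hi-C later.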